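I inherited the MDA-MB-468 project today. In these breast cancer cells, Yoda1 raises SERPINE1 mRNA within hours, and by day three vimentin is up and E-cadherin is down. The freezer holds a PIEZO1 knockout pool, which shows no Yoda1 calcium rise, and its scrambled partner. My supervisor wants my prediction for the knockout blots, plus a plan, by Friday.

My instinct is to predict flat blots, but I only know about minutes of channel activity. Three days could give the compound other routes. Knockout often erases Yoda1's slow effects, even four days out, yet proteins can keep moving when early transcripts are clearly blunted. Evidence for that split is thin and labs disagree, so I will promise neither outcome and measure it.

I need both lines together, several doses, time-matched vehicles and three independent runs. I will genotype the pool, recheck calcium at the top dose each passage, and make sure ATP and EGF still work.

SERPINE1, vimentin and E-cadherin each get their own retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in scrambled). Zero is fully dependent and one is independent. I will add intervals, distrust R where controls barely move, and test genotype by treatment, matched by run.

PIEZO1 gets credit only for what disappears, with siRNA as confirmation. Anything left could come from functional cells in the pool, so I need validated null clones before writing "off-target."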